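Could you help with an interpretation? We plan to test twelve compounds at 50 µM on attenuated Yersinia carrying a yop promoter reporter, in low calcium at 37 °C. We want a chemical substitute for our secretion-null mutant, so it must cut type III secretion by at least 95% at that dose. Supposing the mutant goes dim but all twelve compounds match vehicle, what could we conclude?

You would be resting a negative conclusion on a downstream response. When leftover activity can sustain such a response, partial losses go unseen. Worm mutants lacking a few phosphorylation sites on the nuclear protein lamin, for example, can pass a detergent extraction test, possibly because the remaining sites suffice. Your reporter likewise senses secretion through feedback that appears to need about 70% inhibition, so some of your twelve might cut secretion by 30–50% unnoticed.

That misleads you only if partial inhibitors matter, however, and your requirement is 95%. A block that strong lies well past the approximate threshold and should dim the reporter. Conclude that none meets your requirement at 50 µM, and move on without measuring their secretion separately.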